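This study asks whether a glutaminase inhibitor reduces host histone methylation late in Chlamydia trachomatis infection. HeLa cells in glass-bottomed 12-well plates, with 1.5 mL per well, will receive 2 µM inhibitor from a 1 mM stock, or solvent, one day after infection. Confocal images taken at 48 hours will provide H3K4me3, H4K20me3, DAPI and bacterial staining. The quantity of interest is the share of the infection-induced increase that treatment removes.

**Reference group.** The full increase will be defined by infected and mock wells left untouched after inoculation. A refed solvent group cannot define it, because a medium change at 24 hours partly lowers both marks. Refeeding all groups would preserve a valid drug contrast while concealing the reduced baseline.

**Treatment.** Accordingly, 3 µL of stock or solvent will be premixed with about 100 µL of each well's own medium and returned. A fourth group will receive fresh medium only. All groups will include infected and mock triplicates.

**Outcomes.** After excluding inclusions from the DAPI mask, we will summarize each well by nuclear intensity and by the percentage of nuclei exceeding twice the matching uninfected mean.

**Order of comparisons.**

1. Untouched infected versus untouched mock wells will establish the phenotype.
2. Fresh-medium versus untouched infected wells will estimate the loss from feeding.
3. Solvent versus untouched infected wells will test our unverified assumption that dosing preserves the phenotype.
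4. Inhibitor versus solvent will estimate the treatment effect.

**Interpretation.** Any reduction accompanied by lower inclusion fluorescence will be reported as possibly secondary to slower bacterial growth.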